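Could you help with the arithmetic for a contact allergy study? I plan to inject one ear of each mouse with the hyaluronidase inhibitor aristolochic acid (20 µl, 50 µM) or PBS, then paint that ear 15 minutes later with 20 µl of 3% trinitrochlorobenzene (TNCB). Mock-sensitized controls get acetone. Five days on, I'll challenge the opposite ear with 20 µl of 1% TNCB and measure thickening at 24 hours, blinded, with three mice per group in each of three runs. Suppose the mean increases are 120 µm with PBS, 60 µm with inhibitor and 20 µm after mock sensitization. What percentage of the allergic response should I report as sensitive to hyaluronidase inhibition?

Your thickness gauge responds to fluid and infiltrating cells, whether they come from allergy or simple irritation. The mock-sensitized mice show that 1% TNCB gives 20 µm without any priming, so that needs subtracting from both groups. The allergic component is then 100 µm with PBS and 40 µm with inhibitor. If the treatment did nothing, both would be near 100 µm.

Could aristolochic acid lower the reading by poisoning tissue or keeping TNCB out of the skin? You are injecting 1 nmol, about 0.34 µg, which is roughly 0.02 mg/kg and far below the milligram-per-kilogram doses that make mice ill. You also measure the opposite ear six days later, so local damage cannot directly alter the swelling. It would have to disable enough dendritic cells at the first site to impair priming, which seems unlikely from one rapidly dispersing 50 µM injection. As for penetration, the PBS group has the same needle injury and fluid bleb, and the compound sits beneath the skin barrier, outnumbered about 2,400-fold by TNCB. It could hardly block or consume the hapten.

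The remaining question is selectivity, because aristolochic acid also inhibits phospholipase A2 at tens of micromolar. That could contribute to weaker priming, and ear thickness cannot distinguish the two targets. It leaves the size of the effect unchanged, but it is a reason to name the compound in your claim. Restoring the response with active, but not heat-inactivated, hyaluronidase would strengthen the attribution.

I would report 60%, calculated as (120 − 60)/(120 − 20), with 40% remaining. The uncorrected figure of 50% wrongly counts irritation as allergy. Calculate it within each run to show the spread, and write that "the hyaluronidase inhibitor aristolochic acid, given at sensitization, reduced the allergen-specific ear swelling by 60%."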